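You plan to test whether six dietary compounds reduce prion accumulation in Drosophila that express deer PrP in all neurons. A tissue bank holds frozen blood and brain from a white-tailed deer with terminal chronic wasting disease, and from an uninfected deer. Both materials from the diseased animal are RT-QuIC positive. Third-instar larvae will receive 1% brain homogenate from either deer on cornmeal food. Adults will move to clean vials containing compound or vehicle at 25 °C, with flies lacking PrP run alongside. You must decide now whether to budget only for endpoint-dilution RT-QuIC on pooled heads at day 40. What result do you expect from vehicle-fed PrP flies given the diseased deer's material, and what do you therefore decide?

The larvae receive brain from a terminally affected deer, which should be rich in prions. The positive blood has no bearing on the dose, since it is not being fed. The flies express deer PrP, so I expect little sequence barrier to conversion.

Some homogenate will stay in the food, and much of what is eaten will be excreted. Third-instar larvae also stop feeding before pupation, which limits exposure, but 1% terminal brain should supply a large excess of seeds, and prions resist digestion well.

Metamorphosis then replaces most of the gut, which could discard more inoculum. However, many larval neurons survive into the adult, so seeds that reach the nervous system should retain both a home and a substrate. Forty days at 25 °C is short compared with disease in deer, but RT-QuIC needs only seeding activity, which should appear well before overt illness.

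Some original inoculum could instead persist on the cuticle or inside the animal and be mistaken for new prions. Pupation, clean vials and sampling only heads should greatly reduce this. Exposed flies lacking PrP will show roughly how much remains, and although PrP might improve retention, a titre far above theirs would be hard to explain without replication.

Neuronal PrP might also misfold spontaneously with age, but PrP flies given uninfected brain cover that possibility. Finally, the heads are homogenised, releasing pigment and lipid that could inhibit the reaction. The dilution series should relieve that inhibition, and it also converts a yes-or-no signal into a titre suitable for comparing compounds. None of these steps gives me a strong reason to pay for a second assay.

I expect vehicle-fed PrP flies given diseased brain to be clearly positive at day 40, titrating well beyond exposed flies lacking PrP, with the uninfected-brain groups negative. I would therefore budget only for endpoint-dilution RT-QuIC, taking several pools from independent vials per treatment so that vial variation is not read as a compound effect. I am fairly confident of a usable signal, though less sure of its size, and any reduction would describe seeding activity without directly measuring infectivity.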